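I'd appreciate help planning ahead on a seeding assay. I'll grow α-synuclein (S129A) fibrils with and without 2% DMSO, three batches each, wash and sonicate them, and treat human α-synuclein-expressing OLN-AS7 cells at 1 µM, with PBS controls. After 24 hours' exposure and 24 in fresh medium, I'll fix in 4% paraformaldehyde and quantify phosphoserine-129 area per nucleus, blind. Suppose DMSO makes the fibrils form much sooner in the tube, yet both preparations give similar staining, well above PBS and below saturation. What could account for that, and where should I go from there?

S129A fibrils cannot be phosphorylated at residue 129, so the staining reports the cells' own α-synuclein recruited into aggregates. Could the substitution distort the comparison? Residue 129 lies in the flexible tail outside the fibril core, both preparations carry the same change, and both seed well, so it is an unlikely reason for their similarity.

Assembly speed and seeding potency are different properties. The lag in the tube depends heavily on nucleation, which preformed seeds bypass. Seeding in cells depends on uptake, the number of fibril ends and how well those ends template. Washing removes the DMSO, and sonication tends to bring both preparations to similar lengths.

The simplest explanation is that DMSO accelerates fibril formation without appreciably changing the seeding activity of the product. Because the signal is below saturation, a substantial difference had room to show.

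Next, run a dilution series at matched fibril mass to put limits on relative potency. Then use electron microscopy and proteinase K digestion to ask whether the structures are also alike, since different folds can seed equally well.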